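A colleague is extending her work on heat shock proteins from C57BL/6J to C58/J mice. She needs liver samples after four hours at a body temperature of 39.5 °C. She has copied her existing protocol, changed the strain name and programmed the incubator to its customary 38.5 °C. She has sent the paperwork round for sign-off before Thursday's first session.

Change the incubator setting before Thursday. Strains can need air temperatures about 5 °C apart to reach the same body temperature. Although they rest cooler than C57BL/6J, C58/J mice climb beyond 40 °C at 38.5 °C. Pilot two or three with transponders at 33.5 °C, reading every five minutes until stable and at least every twenty thereafter. Increase by 0.5–1 °C only after a plateau below target. Reduce the heat near 40 °C, and remove and cool any mouse that is distressed or reaches 40.5 °C. Evidence for 33.5 °C is limited, so let the pilot decide.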